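A carbon film 20 nm thick can cover its support completely, yet develop holes once enough ionic liquid is deposited on it. Droplets meant to reveal how the liquid wets carbon then sit on bare support, which only a later inspection discloses. Any lightly held covering can be rearranged by the procedure used to study it.

Consider a worked case from embryology.

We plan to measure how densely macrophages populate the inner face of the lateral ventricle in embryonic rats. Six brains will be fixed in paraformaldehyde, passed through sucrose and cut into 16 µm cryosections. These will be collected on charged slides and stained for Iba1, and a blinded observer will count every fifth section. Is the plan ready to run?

The objects being counted rest on an open surface and meet several liquids before anyone sees them. Adhesion that suffices at the outset may fail under such handling, leaving a different surface to be measured. Here the macrophages correspond to the carbon, and the ventricular wall to its support. Mounting secures the wall to the slide, but no tissue surrounds the cells lying on it. We should suspect an undercount, with formerly attached cells appearing to float.

In embryonic mice, cryosections do lose and displace these macrophages, whereas slices protected with agarose retain nearly their living density and position. The rat plan therefore needs a pilot. Embed a fixed brain with its ventricles closed, and cut 500 µm vibratome slices. Gently drop agarose onto each, let it set under a coverslip, remove the coverslip and stain through the gel. Count by confocal microscopy away from the cut faces, and compare density per surface area with littermate cryosections. If those show fewer attached cells or clumps on the glass, use protected slices throughout.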